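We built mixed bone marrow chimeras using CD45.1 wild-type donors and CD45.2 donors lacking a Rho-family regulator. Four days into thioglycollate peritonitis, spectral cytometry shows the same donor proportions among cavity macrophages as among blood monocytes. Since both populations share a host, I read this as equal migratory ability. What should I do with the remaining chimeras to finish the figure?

Sharing a host does not separate arrival from departure. Mutant cells that are slow at both could keep their expected share.

Randomize the remaining chimeras to intraperitoneal LPS or PBS on day 4 of peritonitis, then obtain absolute macrophage numbers for each donor four hours later. Verify that wild-type numbers drop. Compare the donors' LPS/PBS ratios through a genotype-by-treatment interaction on log counts, including mouse as a random effect. Preferential mutant retention suggests an exit defect.

However that turns out, sort both populations from PBS recipients and compare basal and MCP-1-driven transwell migration.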